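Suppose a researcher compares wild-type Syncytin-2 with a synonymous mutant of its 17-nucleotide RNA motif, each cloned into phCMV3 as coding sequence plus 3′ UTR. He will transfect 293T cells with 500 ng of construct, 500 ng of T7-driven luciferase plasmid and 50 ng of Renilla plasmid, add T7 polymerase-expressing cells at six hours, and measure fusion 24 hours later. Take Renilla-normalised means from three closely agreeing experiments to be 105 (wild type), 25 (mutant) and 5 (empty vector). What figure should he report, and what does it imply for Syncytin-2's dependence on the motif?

I'll follow the signal from the plasmid onwards. Both constructs are transcribed from the same promoter, and their RNA must survive, leave the nucleus and be translated. The proteins have identical sequences, so cleavage, surface delivery and binding to MFSD2A should be alike, and a fusion difference most plausibly reflects how much protein is made.

My main hesitation is at the RNA step. The constructs lack the native 5′ UTR and intron, and since splicing can assist export, a simplified transcript might lean more heavily on the motif. To overturn the reading, though, those missing sequences would have to compensate for nearly all of a fivefold defect. The motif retains its coding surroundings and the 3′ UTR, both constructs share the same omissions, and nothing here points to such compensation. The exact magnitude could differ at the placental locus, but the comparison stands.

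Next, fusion lets T7 polymerase reach the luciferase plasmid. Reporter in unfused cells stays largely silent, and fusion between donor cells goes uncounted. That loss, or saturation in large syncytia, would tend to understate the wild type's advantage. Renilla corrects for transfection, and although extensive fusion could depress it, it would have to fall roughly fourfold specifically in wild-type wells to create this gap, which would itself imply much greater fusion. Finally, some light arises without Syncytin-2. The empty vector puts that at 5, which I need to subtract from both values.

That gives (25 − 5)/(105 − 5) = 0.20. He should report that the mutant retains 20% of wild-type fusion activity after background subtraction, an 80% or fivefold reduction. Syncytin-2 thus depends strongly, though not absolutely, on the motif for functional expression in this system, most likely through an effect at the RNA level. The figure describes fusion, so it need not mean exactly fivefold less protein.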